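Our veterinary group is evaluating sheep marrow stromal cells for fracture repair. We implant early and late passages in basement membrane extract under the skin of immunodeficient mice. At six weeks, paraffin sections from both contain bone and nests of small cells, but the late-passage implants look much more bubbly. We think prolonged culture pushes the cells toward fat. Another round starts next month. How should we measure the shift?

Bubbles appear in a section wherever the original contents have washed out or barely stain. Solvents empty adipocytes during embedding, while surviving pockets of basement membrane gel can look much the same. Your late-passage implants might therefore contain more fat or simply retain more carrier, and measuring bubble area cannot tell you which.

1. Settle this first, because your conclusion depends on it. Stain existing blocks for perilipin. Next round, set aside tissue for cryosections and Oil Red O, which is invalid after paraffin processing. Carry sheep fat through both procedures to show that the reagents work in this species.

2. Calculate fat fraction as confirmed adipocyte area divided by graft area, admitting only perilipin-bordered spaces corroborated by lipid staining. List spaces negative for both separately as probable matrix, and make no fat claim for unstained samples. The matrix interpretation comes from limited evidence and exclusion, so your stains could well reveal true fat.

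3. Establish whether the nests are hematopoietic or inflammatory. Use host marrow as the reference for red cell, granulocyte and lymphoid precursors, megakaryocytes and blood-filled sinusoids. Endomucin-positive vessels and CXCL12-positive stroma strengthen the case.

4. Harvest at several ages, such as one, four and eight weeks. Analyze fresh digests for mouse lineage-negative, Sca-1-positive, c-Kit-positive cells, adding CD34 and CD16/32 for myeloid and erythroid progenitors. Early inflammation should recede while progenitors remain. Acquire large event counts, as they may become rare.

5. Determine who made each tissue. Combine a validated sheep-specific marker with osteopontin, perilipin and, in the earliest samples, collagen II. Use mouse-specific CD45 for blood cells, which should be the host's.

Compare passages using verified sheep adipocytes only. An implant without fat does not rule out adipogenic capacity. Describe qualifying nests as marrow-like unless long-term reconstitution demonstrates a working stem cell niche.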